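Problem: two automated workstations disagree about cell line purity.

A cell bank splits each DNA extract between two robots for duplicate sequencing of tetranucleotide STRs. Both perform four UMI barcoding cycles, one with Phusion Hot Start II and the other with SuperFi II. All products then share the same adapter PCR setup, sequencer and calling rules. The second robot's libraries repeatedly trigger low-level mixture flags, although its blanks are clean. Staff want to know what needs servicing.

Compare the two barcoding enzymes on one robot before booking a service. Dispense the same authenticated single-source DNAs into both mixes, each with its own buffer, and leave the adapter enzyme alone. Count reads one repeat shorter than each true allele and divide by the total assigned to that locus. Do this again after collapsing UMI families containing at least three reads. If the excess follows the enzyme and sits at the flagged positions, stutter is the likely explanation.

The mixes look equivalent because each contains a proofreading polymerase with a processivity domain. Neither feature tells you how often repeat strands will slip, and SuperFi II may generate around twice as much stutter. The brevity of barcoding is no safeguard, since its enzyme can shape raw stutter more than the one used for the long amplification. Collapsing families removes roughly two thirds of stutter from either mix, leaving one about as far ahead proportionally.

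Load both robots with whichever enzyme proves cleaner, probably Phusion, and recalibrate the mixture flags locus by locus. The twofold estimate rests on limited evidence and may change with cycling or repeat length. Repeat the check for each new lot.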